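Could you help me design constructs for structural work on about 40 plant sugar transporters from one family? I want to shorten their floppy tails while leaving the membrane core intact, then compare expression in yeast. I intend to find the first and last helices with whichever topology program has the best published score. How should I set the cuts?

Settle the topology first, because overlooking a terminal helix could make you delete part of the core. A program's overall score may say little about your family. Among human G protein-coupled receptors, some good general performers miscount helices in roughly half of one sequence set, though the picture changes from lab to lab. Whether your transporters suffer similarly is something to check.

Start with curated Swiss-Prot entries, and submit the remaining sequences to CCTOP, whose consensus is constrained by experimental evidence.

If you would prefer one program, gather about 50 full-length family members with well-supported helix counts across the major branches. Run three or four predictors exactly as you would on your targets. One that matches about nine in ten, with no poor branch, can count helices in your unannotated proteins. If none does, inspect settings, trimming and parsing, then stay with the curated and consensus maps if nothing improves.

Correct counts don't guarantee correct ends, so align your targets with the closest solved relative. Make your cuts outside the helices indicated by both sources.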